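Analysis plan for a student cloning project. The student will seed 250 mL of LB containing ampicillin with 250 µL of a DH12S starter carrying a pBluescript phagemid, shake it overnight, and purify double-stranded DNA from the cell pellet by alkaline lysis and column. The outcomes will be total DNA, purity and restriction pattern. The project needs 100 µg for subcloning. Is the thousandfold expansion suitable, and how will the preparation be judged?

The expansion will go ahead as proposed. Heavy dilution is a concern when DH12S has been infected with M13KO7 to make single-stranded DNA, where it can eliminate the yield. That work calls for infection at final volume near OD600 0.6, with a small local comparison first, as laboratories disagree on the effect.

This culture receives no helper, and the product is double-stranded DNA from the pellet. The phagemid replicates from its own plasmid origin under ampicillin selection, so overnight growth supplies more cells that carry it. A comparison of starting densities is therefore unnecessary.

Concentration will be calculated as A260 × dilution factor × 50 µg/mL, and multiplied by the eluate volume in millilitres to give the total. An A260/A280 ratio of about 1.8–1.9 will be accepted. Uncut DNA and a diagnostic digest will be run on agarose to confirm mainly supercoiled material and the predicted fragment sizes.

The student will harvest after 12–16 hours and proceed to subcloning with any preparation that meets these criteria and contains at least 100 µg.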